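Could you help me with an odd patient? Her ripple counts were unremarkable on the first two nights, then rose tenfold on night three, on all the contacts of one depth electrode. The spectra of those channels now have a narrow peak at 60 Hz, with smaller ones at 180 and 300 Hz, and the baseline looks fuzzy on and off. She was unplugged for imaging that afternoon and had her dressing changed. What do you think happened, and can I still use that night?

This is almost certainly mains interference from a poor connection, introduced when she was reconnected or the dressing was changed. The narrow peaks are 60 Hz and its odd harmonics, and 180 Hz sits inside the ripple band. As the interference comes and goes, your detector reads each burst as a ripple.

With every contact on one electrode affected, my first suspect is a partly seated or damp connector, followed by a strained cable or one rerouted beside a power supply. If she is still implanted, ask the technologist to inspect, dry and reseat the connector while you watch the live spectrum, then move nearby powered equipment and swap the cable. If the noise persists, try another headbox input and have the clinical team check the lead for damage or movement. Tell them either way, since they rely on those channels too.

To confirm it offline, plot 60 and 180 Hz power over time alongside the detections. The noise should start after that afternoon's handling, and the excess events should track it, cluster at 180 Hz and appear simultaneously across contacts.

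The night is probably usable in part. Keep the other electrodes if their spectra are unchanged and their reference does not include the affected contacts. For the bad electrode, try a bipolar montage, exclude stretches where line power still exceeds the range of the first two nights, and rerun detection with thresholds estimated from clean data. Ten minutes or more of clean non-REM sleep often gives a workable rate. If too little survives, use narrow notches at the harmonics and process all three nights identically, bearing in mind that notches can ring and remove real activity. The 300 Hz peak makes fast ripple counts suspect too.

Review about 50 surviving events in the raw trace. If they remain doubtful, report that electrode as missing for night three and rely on the first two nights.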